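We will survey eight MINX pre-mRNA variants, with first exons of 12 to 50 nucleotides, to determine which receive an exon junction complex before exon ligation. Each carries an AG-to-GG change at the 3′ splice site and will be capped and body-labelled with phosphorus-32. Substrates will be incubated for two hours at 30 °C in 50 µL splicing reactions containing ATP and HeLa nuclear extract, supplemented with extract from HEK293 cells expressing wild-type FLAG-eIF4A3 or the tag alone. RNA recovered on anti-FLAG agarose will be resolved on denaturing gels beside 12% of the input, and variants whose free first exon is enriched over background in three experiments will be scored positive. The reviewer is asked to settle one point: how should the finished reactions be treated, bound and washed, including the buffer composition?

My default would be a gentle immunoprecipitation in 150 mM salt, so I need to ask what that would recover. The tag-only extract covers sticking to beads. Exchange after the reaction worries me little, since an assembled junction complex is locked onto RNA and loose eIF4A3 binding should wash away.

The GG mutation is more troublesome. It stalls splicing after the first step, leaving the free exon inside a spliceosome. Because eIF4A3 also contacts the spliceosome through CWC22, it could bring down that exon without ever clamping onto it. Even the 12-nucleotide exon, too short for the usual site 20 to 24 nucleotides upstream of the junction, might score positive. Neither replicates nor the tag control would expose this.

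I therefore need to break the indirect association while preserving the clamp. The assembled core tolerates salt and heparin well, but contains magnesium and nucleotide, so I would avoid EDTA and strong denaturants. Spliceosome cores are also tough, so I cannot assume that stringency has worked. Fortunately, the labelled lariat intermediate will reveal spliceosomes remaining on the beads.

Using typical starting concentrations, I would add heparin to 2 mg/mL for ten minutes at 30 °C, without crosslinking. I would then dilute tenfold into cold 20 mM HEPES pH 7.9, 500 mM NaCl, 2 mM MgCl₂, 0.5% NP-40 and 0.05% deoxycholate, clarify, bind for two hours at 4 °C, wash five times in that buffer and extract the RNA.

I am confident that stringent treatment is needed, but less sure that this recipe suffices. I would pilot it on the longest variant and its AG counterpart, adjusting stringency until spliced mRNA is retained while lariat intermediate falls to background, and score free exons only under those conditions.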